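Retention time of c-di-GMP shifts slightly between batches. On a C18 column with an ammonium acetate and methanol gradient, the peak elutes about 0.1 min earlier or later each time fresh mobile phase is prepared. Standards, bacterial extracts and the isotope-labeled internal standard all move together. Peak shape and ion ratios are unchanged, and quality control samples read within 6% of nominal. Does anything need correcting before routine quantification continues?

No, carry on quantifying. A 0.1 min shift with fresh mobile phase is normal and usually reflects tiny differences in pH, buffer strength or methanol content. The internal standard tracks the analyte, ion ratios are stable, and your controls are comfortably within the usual 15% limit.

Keep the acquisition and integration windows wide enough to capture the whole peak, and identify it by coelution with the internal standard. After changing mobile phase, equilibrate for 10 to 20 column volumes and inject a standard to set that batch's expected retention time.

Log that time with the mobile phase batch. Investigate only if it starts drifting steadily in one direction, or if peak shape, ion ratios or control accuracy deteriorate.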